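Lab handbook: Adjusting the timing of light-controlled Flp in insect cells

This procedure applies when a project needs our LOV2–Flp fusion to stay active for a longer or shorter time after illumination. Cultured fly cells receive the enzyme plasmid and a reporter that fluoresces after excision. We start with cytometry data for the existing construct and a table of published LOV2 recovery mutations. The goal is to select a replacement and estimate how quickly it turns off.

1. Make several candidates, and expect raised dark activity. Both accelerating and slowing mutations often damage a fusion's switch, so choosing one from the table is unreliable. The evidence comes from limited Cre work, and other labs' experience varies, so confirm it for Flp.

2. Run every candidate and the parent with and without light, at equal times after transfection. This is the most important step, because excision in darkness accumulates permanently. Reject leaky or unresponsive constructs now.

3. Measure maximum conversion and keep temperature constant. Cells lacking plasmid lower the ceiling, and warmth can change recombination substantially. Report the dark fraction on its own, then induction as (light − dark)/(ceiling − dark).

4. Apply periods of 10 and 60 seconds, illuminated for 10–50% of each cycle. A faster variant falls behind across long gaps but catches up across short ones. A persistent deficit suggests a weakened enzyme.

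5. Fit deactivation in the fusion, since a large shift in isolated LOV2 may mostly disappear. Describe the active fraction with dp/dt = kon(1 − p) − koff·p. Make kon proportional to intensity, roughly one per second in bright light. Assuming saturated DNA sites, let R equal R0 times the probability that at least x of four subunits are active. That probability is the sum of C(4,j)·p^j·(1 − p)^(4−j) from j = x to 4. Predicted induction is 1 − exp(−∫R dt). Fit koff and R0 for each construct so that lower activity is not mistaken for faster shutoff. The model ignores leak, so use it only for constructs that passed step 2.

6. Repeat the fit for x from one to four, and check that the parent's deactivation time is plausible, typically tens of seconds. Absolute rates depend heavily on x, so report mutant-to-parent ratios and retain only conclusions that hold throughout.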